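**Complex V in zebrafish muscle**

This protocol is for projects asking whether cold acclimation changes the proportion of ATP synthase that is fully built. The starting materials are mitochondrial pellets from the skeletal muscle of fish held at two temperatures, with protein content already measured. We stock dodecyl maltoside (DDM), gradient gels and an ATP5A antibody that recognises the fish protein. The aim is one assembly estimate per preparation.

1. **Choose high-resolution clear-native PAGE and exclude Coomassie from every solution.** This matters most. The G-250 used in blue-native gels can dislodge F1 from Fo, so intact enzyme gets counted as unfinished. Trying other detergents with the dye present cannot eliminate that possibility.

2. **Solubilise on ice for 15 minutes.** Use 0.5% DDM in 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. Titrate for fish muscle, beginning at 1–2.5 g DDM per gram of protein, then fix the ratio so that groups are comparable.

3. **Centrifuge for 20 minutes at 16,000 × g.** This removes insoluble material. Add one-tenth volume of 50% glycerol to the supernatant for density, and the same volume of 0.1% Ponceau S to mark the front.

4. **Apply 5–10 µg per well.** A 3–12% gradient under a 3% stack separates the relevant sizes.

5. **Fill the tanks with buffers near pH 7.0.** The anode takes 50 mM bis-tris-HCl. For the cathode, start with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. These detergents replace the dye as the source of negative charge.

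6. **Separate at 4°C.** Use 100 V through the stack, then 200 V, capped at 15 mA. Retain the front, or free subunits will be lost from the total.

7. **Immunoblot for ATP5A.** Approximate guides are 610 kDa for holoenzyme and 390 kDa for F1. Enzyme lacking mitochondrially encoded subunits can run near 550 kDa, so confirm the holoenzyme with an ATP8 antibody validated in fish.

8. **Divide holoenzyme signal by total lane signal.** This gives a semi-quantitative assembled fraction. Healthy controls should have little or no free F1.

9. **Test one extract on a blue-native gel too.** Evidence for dye-induced splitting is qualitative, and only some samples are affected. F1 confined to the blue gel points to an artefact.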